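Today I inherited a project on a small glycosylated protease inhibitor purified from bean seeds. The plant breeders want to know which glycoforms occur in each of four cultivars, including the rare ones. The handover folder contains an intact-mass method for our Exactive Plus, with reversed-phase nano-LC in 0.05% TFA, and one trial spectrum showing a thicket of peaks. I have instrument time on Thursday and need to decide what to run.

With TFA in the solvent, part of that thicket may be acid adducts. I will pick strong, medium and weak glycoforms and measure their satellites at n × 113.993/z, for one to three adducts at charge z.

My instinct is to shake them off in the source, since they are noncovalent. But even 100 V may do nothing on this instrument. All Ion Fragmentation at just 10 eV can remove roughly nine-tenths of them, perhaps because the gas-filled cell transfers energy better. The two settings do not share a scale. That goes first on Thursday.

Next I will combine it with 0.05% difluoroacetic acid as the only additive, since keeping some TFA keeps its adducts. I should expect poorer separation and charges about one higher.

I cannot assume that thin evidence from another protein carries over to beans. I will run each condition in triplicate, with activation off as a control, tracking unadducted signal, adduct ratios and any new sugar losses. Then I will keep whichever consistently gives the most clean glycoforms above a fixed threshold.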